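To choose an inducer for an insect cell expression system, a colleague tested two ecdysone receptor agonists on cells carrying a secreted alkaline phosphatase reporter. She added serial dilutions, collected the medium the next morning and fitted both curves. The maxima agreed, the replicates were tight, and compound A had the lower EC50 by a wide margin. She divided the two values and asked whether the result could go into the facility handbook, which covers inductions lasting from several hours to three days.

A secreted reporter sums everything the cells have released since dosing, so a slow inducer may still be gaining apparent potency when a quick one has nearly stopped. Her overnight ratio could therefore be far off for shorter or longer inductions, however clean the curves are.

Before it enters the handbook, she should collect matched, full curves early and late in the range people use. The dilutions should allow for a hundredfold shift, and even the first harvest must define both plateaus.

For each harvest, she calculates R = EC50_B / EC50_A, and for each inducer, S = EC50(early) / EC50(late). R changes by S_A / S_B, so she should test the logarithm of that factor against zero across independent experiments. Similar shifts justify one entry for that window. Unequal shifts call for more harvests, to see whether R levels off, and a separate entry for each time.

She can compare onset by following reporter transcript at each inducer's EC80, noting which harvest defined those doses. For now, her number needs its collection time and a warning that other times could differ greatly.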